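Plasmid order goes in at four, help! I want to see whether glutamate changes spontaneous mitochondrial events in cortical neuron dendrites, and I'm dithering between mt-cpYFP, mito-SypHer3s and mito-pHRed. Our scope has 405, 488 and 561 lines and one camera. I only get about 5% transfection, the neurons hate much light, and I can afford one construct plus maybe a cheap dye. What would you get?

I'd order mito-SypHer3s and buy TMRM as the dye. SypHer3s is bright, so you can keep the light low, and it reports the flash, a brief matrix alkalinisation. TMRM, on your 561 line, shows the underlying depolarisation, which can occur without a flash. Your 5% transfection is helpful here, since isolated dendrites are easier to trace.

Start with two minute movies at 1 to 2 Hz, using weak 488 excitation and 2 by 2 binning. Take 488/405 ratio images only before and after, because violet light is hard on neurons. Load TMRM at 10 to 20 nM for 30 minutes and keep it in all solutions. With one camera, alternate 488 and 561 through a suitable multiband filter in every movie.

Glutamate acidifies neurons, which dims the sensor and can masquerade as fewer events. Detect events as brief TMRM drops in still polarised mitochondria, then read SypHer there against its local baseline. Report both depolarisation frequency and the fraction with a flash. Evidence for this pairing is mixed and it may differ in neurons, so check that most drops bring a flash in untreated dendrites. Run vehicle movies with identical illumination. Try 10 µM glutamate first, reducing it if dendrites bead.

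I'd choose mt-cpYFP only to match earlier work, as it also responds to pH and its superoxide interpretation is heavily disputed. Mito-pHRed makes sense if you need green free for a calcium indicator, but it clashes with TMRM.

Before four, check that you've picked the mitochondrially targeted version, with a promoter that works in your neurons, such as CAG or synapsin.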